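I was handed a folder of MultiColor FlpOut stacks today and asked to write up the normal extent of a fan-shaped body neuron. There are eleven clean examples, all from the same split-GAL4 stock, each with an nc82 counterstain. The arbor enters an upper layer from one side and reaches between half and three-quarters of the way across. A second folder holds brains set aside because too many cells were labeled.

My first impulse is to report the mean, but I have sampled only one genotype. If this driver stunts its cells, I would get crisp, short arbors however many brains I dissected. Its full expression pattern would carry the same defect.

I will start by calculating arbor width over layer width and marking the endpoints against nc82. Scattered endpoints that ignore boundaries would worry me, although tidy ones would not clear the stock.

That second folder holds my controls. I will pick out known types and compare them with their counterparts in other lines. If several are short only here, I should distrust this stock.

Above all, I need this neuron from a driver sharing neither half, with the same reporter and staining, or from electron microscopy of another genotype. I will recognize it by soma, tract and other arbors, and adopt the extent seen there.

Nobody knows how often lines truncate arbors, so mine may be fine. Until I know, I will write "eleven cells, one line, possibly an underestimate" and request models with both partial and full coverage.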